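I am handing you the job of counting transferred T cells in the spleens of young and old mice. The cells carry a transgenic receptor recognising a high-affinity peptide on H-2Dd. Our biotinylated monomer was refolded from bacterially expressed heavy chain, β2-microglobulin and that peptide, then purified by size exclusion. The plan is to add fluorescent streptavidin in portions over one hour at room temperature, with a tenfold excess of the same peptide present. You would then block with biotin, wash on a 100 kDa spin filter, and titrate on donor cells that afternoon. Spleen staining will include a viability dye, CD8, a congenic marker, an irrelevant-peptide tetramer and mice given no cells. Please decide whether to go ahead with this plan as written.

The decision turns on whether the reagent will assemble properly and whether anything that differs with age could be counted as a transferred cell.

An hour at room temperature could allow an unstable class I complex to lose its peptide. This peptide binds with high affinity, however, and the excess is the same peptide, so any exchange leaves specificity unchanged. Free peptide could load onto H-2Dd on cells, but it passes readily through a 100 kDa filter, along with free biotin, while the much larger tetramer is retained. Adding streptavidin in portions favours full occupancy, and titration on donor cells that afternoon will expose a poor preparation before the spleens are stained.

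A more specific concern comes from known mouse immunology. H-2Dd binds certain Ly49 receptors, notably Ly49A, largely regardless of peptide identity, and bacterial production does not abolish that binding. These receptors occur on natural killer cells and on a subset of CD8 T cells that tends to expand with age. A CD8 and tetramer gate alone could therefore give old mice an inflated count. In this panel, though, such host cells lack the donor congenic marker and are excluded. The irrelevant-peptide tetramer, on the natural reading that it is also H-2Dd, reveals peptide-independent binding, and mice given no cells show whatever background remains in the final gate.

Old spleens may also contain more dead cells, autofluorescent cells and expanded endogenous clones. The viability dye removes the first, while the requirement for CD8, congenic marker and tetramer together leaves little room for the others. Transferred cells might lower their receptor levels differently in the two hosts, but this would appear as congenic-positive cells with dim tetramer staining, so they would not be lost unnoticed.

None of these concerns survives as a likely source of a false age difference. The most credible one, Ly49 binding by host cells, is already handled by the panel. Confidence in the design is high, and the work should go ahead as written.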